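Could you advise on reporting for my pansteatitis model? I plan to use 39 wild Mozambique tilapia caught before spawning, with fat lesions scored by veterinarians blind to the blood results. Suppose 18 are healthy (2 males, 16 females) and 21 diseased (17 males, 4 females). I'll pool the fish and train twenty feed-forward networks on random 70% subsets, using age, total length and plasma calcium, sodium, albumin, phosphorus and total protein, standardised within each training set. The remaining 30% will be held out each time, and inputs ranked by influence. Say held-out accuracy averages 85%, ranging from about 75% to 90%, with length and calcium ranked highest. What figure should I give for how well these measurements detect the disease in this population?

I start with what these fish are doing when caught. A female approaching spawning has oestradiol driving her liver to make vitellogenin, a calcium-binding phosphoprotein that circulates on its way to the ovary. Her plasma calcium, phosphorus and total protein are consequently raised, and a short wait in a net or on the bank will not erase that. A male is making essentially none, and in this species he typically grows longer. So I would expect length and calcium, the two leading inputs, to identify sex well even if no fish were diseased.

That would matter little if disease were evenly distributed between the sexes, but here 17 of 19 males are diseased, against 4 of 20 females. If I simply call every male diseased and every female healthy, I get 33 of 39 right, or about 85%. That matches the networks, so the confounding is large enough to account for their entire performance. Leaving sex out of the inputs does not remove it, and every held-out set inherits the same imbalance.

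Could the measurements still carry a disease signal? They could, but the evidence lies mainly in the six exceptions, the two healthy males and four diseased females. I would check whether those fish are correctly classified when held out, and compare sex alone with sex plus the measurements on identical splits. Six fish can only give a hint, and twenty overlapping splits add no new animals, so the 75–90% range is not a confidence interval.

I would give no figure as disease detection accuracy from these data. I would report: "Mean held-out accuracy was 85%, equal to the 85% obtained from sex alone, so diagnostic value beyond sex was not demonstrated." A usable figure needs more healthy males and diseased females of comparable size and reproductive stage, with sensitivity and specificity estimated within each sex.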